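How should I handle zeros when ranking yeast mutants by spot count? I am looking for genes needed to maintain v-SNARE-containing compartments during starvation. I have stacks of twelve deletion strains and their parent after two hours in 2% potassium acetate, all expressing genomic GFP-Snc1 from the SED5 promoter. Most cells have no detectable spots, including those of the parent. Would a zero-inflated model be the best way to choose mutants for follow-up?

Counts like these arise when Snc1 is expressed at a low level and the cells are starved in acetate. Its signal becomes diffuse in all but a few percent of cells, even though compartments carrying its paralog Snc2 remain. Your parent is already at the floor of the assay, so no statistical model can reliably identify mutants that lose those compartments.

Retag before you rank. Put one GFP at the N-terminus of Snc2, at its own locus behind the SED5 promoter. It should stay bright on a few enlarged trans-Golgi puncta. Try the parent first, next to your current strain, because the difference has only been established in one background.

Add Drs2 with three C-terminal mCherry copies and verify that the signals overlap. An integral membrane marker matters here, since starvation strips PI4P sensors and clathrin from the Golgi.

Then image each strain during growth and early and late in starvation. Rank by the fraction of cells with foci relative to the parent, scoring each channel separately. Losing only Snc2 foci suggests altered v-SNARE sorting or abundance, while losing both suggests a compartment defect.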